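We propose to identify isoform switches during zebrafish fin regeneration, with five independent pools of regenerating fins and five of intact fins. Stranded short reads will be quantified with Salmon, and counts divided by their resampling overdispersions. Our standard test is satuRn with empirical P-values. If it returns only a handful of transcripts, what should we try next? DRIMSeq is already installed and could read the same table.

Review: The fallback changes the test while treating its input as settled. Yet a variance correction suits particular assumptions, and moving it between models can do good, harm or nothing. Choosing whichever test yields the longest list can also reward false positives.

In mouse-based simulations, satuRn has little power with five replicates, and division worsens its ranking. Unequal divisors may disturb the proportions it models, although that is conjecture. DRIMSeq makes too many false calls with either input. I suspect the same in zebrafish, where a short first list would hide real switches and a longer second one would include spurious ones.

Try diffSplice next, in edgeR 4.6 or later, avoiding the older diffSpliceDGE. Supply divided counts, filter and normalise them, and fit with glmQLFit. Any satuRn rerun should use raw estimates, though that will not cure low replication. Findings elsewhere are mixed, so compare these options on simulated zebrafish reads with known switches. If the advice carries over, diffSplice should recover more of them while staying near its nominal false discovery rate.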